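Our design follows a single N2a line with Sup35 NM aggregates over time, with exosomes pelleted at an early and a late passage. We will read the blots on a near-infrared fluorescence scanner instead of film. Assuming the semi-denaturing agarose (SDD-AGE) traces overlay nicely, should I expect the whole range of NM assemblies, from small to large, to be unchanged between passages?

A quick verdict of "unchanged" would stretch a result about SDS-resistant material to cover every assembly. Pelleted N2a exosomes carrying Sup35 NM can look alike by SDD-AGE and still differ markedly after cross-linking, with one sample rich in monomer and small oligomers and the other in larger multimers. That applies whichever scanner you use. Your passages may or may not differ, and the overlay cannot tell you which.

Follow this whole procedure before varying any part, since it differs from SDD-AGE in gel and detergent treatment as well as cross-linking.

1. Prepare both passages, plus exosomes from cells expressing only soluble NM, in an amine-free buffer such as PBS. Match them for NM and measure their total protein.
2. Before adding detergent, mix 10 µL of each with 5 µL of 0.015% glutaraldehyde, giving 0.005% final. Incubate for 15 minutes at 37°C.
3. Stop with 1 µL of 1 M Tris-HCl, pH 8, then run SDS-PAGE and blot. Compare the patterns qualitatively.
4. Look at the soluble-only lane first. Expect a diffuse smear there, although lysate from the same cells shows no multimers. A smear alone therefore does not demonstrate aggregation.
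5. If the passages differ, equalize total protein with NM-free vesicles and repeat at 0.005%, one lower dose and one higher dose. Samples matched for NM can be about sixfold apart in total protein, and the excess may consume glutaraldehyde, leaving more monomer and short ladders.
6. Sonicate an aliquot of each before cross-linking, because added vesicles do not alter how tightly NM is packed. The distinct NM bands survive sonication.

If the patterns converge at equal total protein, put the contrast down to cross-linking efficiency. If it persists through both checks, report support for a change in assembly state. Describe the passages as alike only when their cross-linked patterns also agree.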